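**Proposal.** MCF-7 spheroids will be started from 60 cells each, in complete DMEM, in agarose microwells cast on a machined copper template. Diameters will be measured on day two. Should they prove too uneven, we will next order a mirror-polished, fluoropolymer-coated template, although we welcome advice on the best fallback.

**Review.** Equal inputs give equal products only if the same share reaches each collecting point. Damaged surfaces along the route intercept particles mechanically, and damage need not be alike from one casting to the next.

Withdrawing your template may scar the gel, leaving each spheroid short by a different amount. You could mistake the resulting spread for variable growth.

A better finish sounds like the cure, but limited experience indicates that polishing and coating change little. Demolded agarose, though non-adhesive, can still hold back 10–50% of cells, mostly for days, so 60 is only a ceiling. First image several wells per batch from rim to floor and count the stragglers. If losses are large or uneven, dispense with the template. Put 100 µL of 1.5% agarose at 40 °C in each well of a 96-well plate. Blow filtered 25 °C air at about 10 L/min for 30 seconds through a flat-tipped, 260 µm bore needle centered 3 mm above it. Then verify settling by imaging.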